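Removing calcium and adding it back is meant to reveal whether calcium regulates a transporter. In negatively charged lipid vesicles at low salt, transport can duly stop and restart. Yet it restarts even without the protein's calcium-binding domain, and magnesium serves just as well, probably because either ion stabilises the membrane. When a system is short of a whole class of material, whichever member is supplied will look uniquely important.

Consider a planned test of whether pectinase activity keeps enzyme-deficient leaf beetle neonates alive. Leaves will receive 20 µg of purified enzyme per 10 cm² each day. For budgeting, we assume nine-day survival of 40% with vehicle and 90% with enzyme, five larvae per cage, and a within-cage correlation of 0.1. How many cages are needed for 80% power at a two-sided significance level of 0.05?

The vesicles lack divalent ions, and these larvae probably lack protein that they can reach through plant cell walls. Pectinase, like calcium, could relieve the general shortage while appearing to act specifically. The fifty-point gap therefore exceeds the catalytic effect, and an experiment sized for it would be too small to isolate catalysis.

Small as the dose is, boiled enzyme or unrelated protein partly rescues these larvae. Budget for four groups: vehicle, active enzyme, boiled enzyme and mass-matched serum albumin, our counterpart of magnesium. Without a pilot, place both protein controls at the midpoint, 65%.

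For survival proportions p₁ and p₂, each group needs n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². Separating active from boiled takes about 40 larvae, and separating albumin from vehicle about 60. Cage sharing multiplies these by 1 + (5−1) × 0.1, so the larger becomes 84. Allow 17 cages per group, or 68 altogether, and recalculate with control survival on either side of 65% before committing.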